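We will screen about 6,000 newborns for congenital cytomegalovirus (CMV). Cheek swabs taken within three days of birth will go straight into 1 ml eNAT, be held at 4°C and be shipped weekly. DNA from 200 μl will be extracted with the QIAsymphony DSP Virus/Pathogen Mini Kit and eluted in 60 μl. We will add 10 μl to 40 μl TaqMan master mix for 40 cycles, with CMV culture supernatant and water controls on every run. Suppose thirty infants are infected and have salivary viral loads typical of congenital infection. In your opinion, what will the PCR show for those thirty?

Let's start with what makes the signal. The probe fluoresces when it is cleaved during copying of CMV DNA, so we need intact target, and it doesn't matter that eNAT kills the virus. The medium preserves DNA comfortably for a week at 4°C.

Now we count copies. Extracting a fifth of the sample and amplifying a sixth of the eluate tests a thirtieth of the swab. Congenitally infected saliva commonly holds a million copies per ml or more, so roughly 50 μl gives us around a thousand copies per reaction, often far more.

Could inhibitors hide that? The guanidine in eNAT inhibits polymerase, as can saliva, and our run controls wouldn't reveal inhibition in an individual swab. But the extraction itself uses guanidine chemistry, and its washes are designed to remove these substances. We would need at least a hundredfold loss to approach the detection limit, which is unlikely.

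What would we see without congenital infection? Usually a flat trace, although CMV in breast milk can give an occasional weak positive. That warrants urine confirmation within three weeks of birth, but takes nothing from our thirty.

We should therefore expect essentially all thirty to be clearly positive, mostly crossing threshold between roughly the high teens and low thirties in cycle number.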